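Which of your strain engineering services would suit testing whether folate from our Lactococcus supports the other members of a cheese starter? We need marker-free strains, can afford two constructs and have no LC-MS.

I'm an AI assistant and don't provide engineering services, but the two constructs I would order from a provider are a marker-free, in-frame folate synthesis deletion and that same mutant with the gene restored in the chromosome. Together with your wild type, they test whether folate matters and control for unintended mutations. You won't need LC-MS.

A sensible target is folP, which encodes dihydropteroate synthase. Have the provider check your genome for second copies and preserve the neighboring folate genes. Avoid folA, which is also needed to recycle folate and use supplemented folic acid. Avoid the earlier pab genes too, since that mutant could still make folate from p-aminobenzoate supplied by the medium or its partners. Ask for scarless allelic exchange or CRISPR editing, plasmid curing and whole-genome sequencing. Make sure the native lactose and protease plasmids are retained, because losing either would change growth in milk. The mutant may need folinic acid, or thymidine, purines, glycine and methionine, during construction.

Measure folate with the Lactobacillus rhamnosus ATCC 7469 microbiological assay, which needs only a plate reader. Protect samples with ascorbate, keep them out of the light, and treat them with conjugase so that long polyglutamate forms are counted. Before spending anything, assay your wild type's supernatant and check that the partners respond to added folate, since Lactococcus often keeps much of its folate inside the cell.

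Then grow the partners with the wild type, mutant or restored strain in folate-free defined medium, using washed, folate-depleted inocula and at least three independent cultures. Include partners alone and the mutant coculture, each with and without folate at the level the wild type releases. Count every member and follow pH, because a poorly growing mutant also supplies less acid and fewer peptides. If its growth is badly impaired, compare pH-matched spent media instead. Confirm the result in milk, whose own folate may mask the dependence.

If your strain proves hard to transform, spend the money on outsourced folate measurements and supplementation experiments, which give useful though less conclusive evidence.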